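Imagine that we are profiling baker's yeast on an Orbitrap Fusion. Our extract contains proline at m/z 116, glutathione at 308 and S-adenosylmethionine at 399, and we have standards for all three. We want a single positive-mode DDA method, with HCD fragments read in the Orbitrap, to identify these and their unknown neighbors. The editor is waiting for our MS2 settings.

A Fusion detects HCD fragments well only up to about five times the scan's first mass. Enter 50, as you would on a Q Exactive, and ions above roughly 250 fade, weakening the spectra of our two larger compounds. So enter 85, which takes you to around 425, and catch proline's fragment at 70 in another injection starting at 50. Results elsewhere are mixed, so test your own machine. Run the heaviest standard both ways, with everything else fixed, and see whether its large ions gain absolute intensity.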